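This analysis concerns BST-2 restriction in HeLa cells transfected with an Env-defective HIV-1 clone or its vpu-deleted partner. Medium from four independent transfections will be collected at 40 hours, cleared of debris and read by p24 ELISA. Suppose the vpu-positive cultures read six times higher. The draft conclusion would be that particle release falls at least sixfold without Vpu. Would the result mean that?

Report such a result as a sixfold difference in supernatant antigen, and remove "at least". It would show that Vpu increases release, but the ELISA also detects free p24, so it gives neither a particle ratio nor a floor for one. In HeLa cells, a 5–8-fold difference in medium can accompany about 20-fold in pellets. Because findings vary among laboratories, we will test this on our own harvests.

We will reserve an input aliquot of each cleared sample and centrifuge equal volumes at 23,000 g for three hours. Input, pellet and remainder will share one ELISA and buffer. Any failure of pellet plus remainder to match input will be resolved first. Cell-associated p24 will let us compare total production, since unequal transfection shifts both ratios.

The pellet ratio will be six multiplied by the pelletable share with Vpu, divided by that share without Vpu. Similar shares leave it at six, a smaller mutant share raises it, and a larger one lowers it. Where the two ratios differ, we will present both alongside recovery.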